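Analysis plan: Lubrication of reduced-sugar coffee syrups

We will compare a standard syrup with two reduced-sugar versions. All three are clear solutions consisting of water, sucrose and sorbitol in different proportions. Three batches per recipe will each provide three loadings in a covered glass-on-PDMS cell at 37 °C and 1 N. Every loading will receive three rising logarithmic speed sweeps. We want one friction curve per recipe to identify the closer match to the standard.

Repeated curves arise from sliding the same surfaces through the same portion of liquid, so they can differ if either the surfaces or the liquid changes. In starch- or gum-thickened emulsions, shear and warmth alter the sample at a rate that depends on the recipe. There, the first sweep must be retained and each sweep number averaged separately, or real differences can disappear.

Our syrups contain only small molecules dissolved in water. They have no droplets to coalesce and no network to break, and the cover limits evaporation. Every sweep therefore measures the same liquid, and we will use the conventional analysis.

1. We will bring each loading to temperature and apply the same five-minute rest before every sweep, because viscosity depends on temperature. Each batch will have one pin set, cleaned between loadings.

2. We will discard sweep 1 as running-in. It captures the contact settling and holds no unique state of the syrup.

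3. As routine quality control, we will confirm that sweeps 2 and 3 agree within replicate scatter for every recipe. Drift would prompt an inspection of the cover, temperature control and pins, followed by a repeat measurement.

4. At each speed v, we will calculate one friction coefficient per loading as μ(v) = [μ₂(v) + μ₃(v)]/2. This reduces instrument noise, but the two sweeps will not count as independent samples.

5. We will average the three loadings within each batch, then report the mean and standard deviation of the three batch means. This makes the uncertainty reflect separate preparations of the recipe.

6. We will plot all recipes in a single panel against log speed, retaining the full range. At each speed, we will subtract the standard's mean from each alternative's mean and judge the difference against batch variation.

The closer match will be the syrup with the smaller mean absolute difference across the measured speeds. If batch variation obscures the ranking, we will report it as unresolved. Any claim about matching mouthfeel will require tasting.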